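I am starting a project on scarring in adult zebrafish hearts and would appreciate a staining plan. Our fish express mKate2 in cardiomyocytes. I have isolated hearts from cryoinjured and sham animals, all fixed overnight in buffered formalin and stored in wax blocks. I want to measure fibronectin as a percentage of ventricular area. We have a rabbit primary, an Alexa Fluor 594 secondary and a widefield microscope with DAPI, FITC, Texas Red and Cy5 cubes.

Plan on a different secondary, because your muscle may still be red. mKate2 can keep its own fluorescence after formalin, wax and dewaxing, with no retrieval or antibody needed. It excites near 588 nm and emits near 633 nm, against 590 and 617 nm for Alexa Fluor 594, so your Texas Red cube sees both.

A threshold would return fibronectin area plus bright muscle area, minus their overlap. If fibronectin covered 15% of the ventricle and separate glowing muscle covered 60%, you would record 75%.

Work in this order.

1. Dewax and rehydrate a transgenic heart section, mount it with only DAPI, and photograph it through all four cubes.
2. Do the same with nontransgenic hearts, keeping processing, exposure and display identical. Include cryoinjured fish at the same stage, because wounds can change autofluorescence. Extra signal filling the transgenic cardiomyocytes indicates surviving reporter.
3. Detect fibronectin with Alexa Fluor 647, using excitation near 640 nm. Inspect the DAPI-only transgenic slide through your Cy5 cube, since a broad excitation band may pick up some mKate2. Alexa Fluor 488 is an alternative if the heart's green background is tolerable.
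4. Stain nontransgenic sections too, including one without primary antibody, to check specificity.
5. Use the controls to fix one threshold. The DAPI-only transgenic slide should yield almost no positive area in the fibronectin channel.
6. Divide positive area by ventricular area and multiply by 100 for each heart.

If you have already stained some slides with 594, cut replacements. Raising the cutoff will not distinguish signals of similar intensity, and masking muscle may remove fibronectin at the wound border.

Evidence that mKate2 survives is qualitative and comes from mouse airway. Survival in fish heart is plausible, although weak expression, long fixation or heat retrieval could reduce it. The first two steps will settle this for your material.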